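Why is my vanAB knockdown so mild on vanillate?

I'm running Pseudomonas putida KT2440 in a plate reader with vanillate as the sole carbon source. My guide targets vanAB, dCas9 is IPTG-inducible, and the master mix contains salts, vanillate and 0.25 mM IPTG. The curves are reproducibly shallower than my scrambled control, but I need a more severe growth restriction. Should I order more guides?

**Best answer:** Curves like yours can arise when repression starts during lag. Even clonal cells differ in knockdown, and those retaining the most enzyme may start growing first and fill the well. That mechanism is unproven, but postponing IPTG can cut the minimum growth rate almost twofold.

Before ordering anything, take IPTG out of the master mix. Start washed, uninduced exponential cells in 180 µL per well. When the log plot first becomes a rising straight line, add 20 µL of 2.5 mM IPTG. Don't wait too long: blank-corrected OD must still have room to increase more than eightfold, because the enzyme already made has to dilute away.

Keep reading for a full day or longer, as the effect builds over hours. Fit short moving windows to ln(blank-corrected OD), then compare the lowest post-dose slope with the pre-dose slope and your induced scrambled control at similar density. Check for glucose rescue too.

This advice rests on very limited evidence, so keep your original schedule on the same plate. If both disappoint, increase dCas9 expression.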